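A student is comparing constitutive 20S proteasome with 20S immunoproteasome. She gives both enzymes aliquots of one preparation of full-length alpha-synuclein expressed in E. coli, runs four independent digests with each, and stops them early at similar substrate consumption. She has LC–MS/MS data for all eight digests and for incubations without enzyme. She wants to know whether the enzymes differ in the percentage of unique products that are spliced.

Question 1. When can a comparison of overall spliced percentages mislead, and does that apply here?

Answer. It can mislead when the substrates differ in length. Products that keep an original substrate end are spliced much more often than internal products, and short substrates yield proportionally more of them. Chemically synthesized substrates can also contain deletion impurities whose fragments look spliced. Here both enzymes receive the same recombinant protein. Its length and ends are identical in every tube, and it never went through chemical synthesis. She can compare the overall percentages directly.

Question 2. How should she carry out the comparison?

Answer. She should first search all runs with identical settings, including the same peptide length limits and error control. Wherever an ordinary peptide from the substrate or a contaminating protein explains a spectrum equally well, she should prefer it to a spliced assignment. Next she removes products found without enzyme and collapses repeated identifications so that each sequence counts once per digest. For each digest, she calculates 100 × S/(S + N), where S and N are the numbers of unique spliced and non-spliced products. Finally, she plots the four values for each enzyme and reports the difference between the means with a confidence interval, treating each digest as one replicate. She should show S and N as well, so that a weak run with few identifications is visible.

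Question 3. What could she conclude from a clear difference?

Answer. She could conclude that these enzyme preparations generate different spliced shares from alpha-synuclein under her conditions. No length adjustment is needed to support that statement. Extending it to proteins in general would require more substrates and more enzyme preparations. Because she counted distinct sequences, the result describes product diversity. It does not measure the molar yield of spliced peptides or their share among peptides presented by HLA.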